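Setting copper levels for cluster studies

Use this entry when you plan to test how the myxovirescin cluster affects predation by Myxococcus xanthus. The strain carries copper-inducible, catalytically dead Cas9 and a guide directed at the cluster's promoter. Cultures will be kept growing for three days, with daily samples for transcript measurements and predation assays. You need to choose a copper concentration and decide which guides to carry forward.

When Cas9 is used to cut out this cluster, some guides that fail under mild induction give deletions after a brief exposure to much more copper. This strain's Cas9 cannot cut, however. There are no rare deletions to recover, and repression depends on keeping the protein present in growing cells, so ordinary continuous induction is appropriate.

1. Measure growth across a range of copper concentrations in your strain. Poor growth would confound the predation assay.
2. Measure cluster transcripts by RT-qPCR at the concentrations that leave growth normal. Choose the lowest one that gives adequate repression, to limit other effects of copper.
3. Include a nontargeting guide at the same concentration, because copper and dead Cas9 can have effects of their own. Add an uninduced culture to reveal leaky repression.
4. Maintain the concentration whenever you dilute or transfer cells, since repression fades as the protein is diluted out.
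5. Check transcripts daily to confirm that repression lasts. Carry forward the guides that hold expression down, and replace the others.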